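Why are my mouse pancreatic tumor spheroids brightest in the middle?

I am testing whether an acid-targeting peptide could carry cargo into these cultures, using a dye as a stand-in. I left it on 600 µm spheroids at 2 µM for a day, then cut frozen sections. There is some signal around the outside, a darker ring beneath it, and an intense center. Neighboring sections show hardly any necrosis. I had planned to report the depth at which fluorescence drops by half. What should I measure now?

Run matched spheroids with a non-inserting control and check whether their centers stay dark. Assuming you have pHLIP variant 3, use K-pHLIP, also at 2 µM for 24 hours.

Your pattern is what acid targeting should produce under these conditions. Peptide that inserts in the acidic core probably remains there, building up despite limited penetration. The moderate rim is likely adsorption, and the dark ring, usually about 50-100 µm deep, has little of either process. A half-intensity depth assumes a steady decline and would overlook your strongest labeling.

Wash both sets, fix in 4% paraformaldehyde, and take 5 µm equatorial cryosections. Plot background-subtracted signal in 20 µm steps. With different dyes, use S(d) = P(d) − K(d) × P(rim)/K(rim), where P and K are the probe and control signals at depth d. Report the region past the dip where only the probe climbs.

The pattern comes from a single colorectal line, so locate the boundaries afresh in your mouse cultures. Brightness alone will not give you a pH value.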